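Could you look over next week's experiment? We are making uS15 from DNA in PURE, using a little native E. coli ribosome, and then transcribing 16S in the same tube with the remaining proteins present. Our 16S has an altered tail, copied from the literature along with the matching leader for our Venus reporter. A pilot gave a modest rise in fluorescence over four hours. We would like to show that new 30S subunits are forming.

Ordinarily you would credit that rise to new subunits, but native ribosomes may also read your reporter. Labs disagree, with leak spanning undetectable to about 10%, so measure yours first. Using only native ribosomes, divide this reporter's output by a normal reporter's.

If it leaks, try replacing its Shine–Dalgarno (SD) sequence with the complement of the standard strong SD, and complement the native anti-SD in your 16S template. This can improve discrimination and bring leak to background, around 2%, but retest. New subunits may read other messages, provided native ones ignore Venus.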